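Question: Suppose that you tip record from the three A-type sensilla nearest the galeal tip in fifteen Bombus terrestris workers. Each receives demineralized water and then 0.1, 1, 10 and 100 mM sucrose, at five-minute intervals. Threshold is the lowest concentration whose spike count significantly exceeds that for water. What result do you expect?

Model answer: An ascending series might adapt the neuron, but five minutes allows ample recovery. A subtler issue is that everything is judged against a reference that could be active, and an active reference makes real effects look small.

To distort a threshold, the reference must evoke appreciable firing that doesn't persist unchanged in the test solutions. That is the danger in sensilla 4–6, whose stronger water response can't be sorted from sugar spikes and is suppressed by solutes, so that subtraction removes too much. These recordings, however, come from sensilla 1–3, which fire less to water and are the appropriate ones for threshold work.

The ordinary comparison with water therefore stands. Count main-neuron spikes from 0.1 to 1.1 seconds, fit concentration as a factor with sensillum nested within bee, and correct for multiple comparisons. Expect a threshold of about 10 mM, and report it with the next lower step, 1 mM, since finer steps might give these three sensilla a lower value.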